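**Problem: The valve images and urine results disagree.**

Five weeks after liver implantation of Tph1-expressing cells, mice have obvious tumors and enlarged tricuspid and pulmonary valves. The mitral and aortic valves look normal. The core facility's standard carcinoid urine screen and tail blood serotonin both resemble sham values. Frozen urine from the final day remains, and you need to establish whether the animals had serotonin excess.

**Likely cause:** The standard screen detects 5-HIAA, which can miss serotonin excess in mice. Diversion into glucuronidation is a plausible but unconfirmed reason. Tail blood is probably uninformative because it has already passed through the lungs.

**Remedy:** Retest the urine for serotonin itself.

1. Use promptly frozen samples that each cover 24 hours from one mouse.
2. Thaw and centrifuge them (2,000 × g, ten minutes, 4°C), then lower the pH to 2–3.
3. Set the dilution and quantification limit with sham material, as even positive samples contain little serotonin.
4. Quantify unconjugated serotonin by electrochemical C18 HPLC with standards spanning 50–5,000 nM, and assay creatinine alongside it.
5. Compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] between tumor-bearing mice and shams from the same run.

**Interpretation:** A raised ratio supports the model even when 5-HIAA is unchanged. Reserve right ventricular blood sampling for separate animals, because puncture can damage the valves.

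**Verification:** Data are sparse, and not every laboratory sees this pattern. Graph both urinary markers against your own right valve volumes before relying on it.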